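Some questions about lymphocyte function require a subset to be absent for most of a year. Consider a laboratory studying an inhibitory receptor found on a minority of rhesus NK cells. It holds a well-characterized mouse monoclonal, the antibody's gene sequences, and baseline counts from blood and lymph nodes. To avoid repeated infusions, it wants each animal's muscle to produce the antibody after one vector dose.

The customary precaution is to graft the binding loops onto primate frameworks or suppress immunity, but this risks affinity or perturbs lymphocytes before any need is established. It draws on experience with HIV antibodies, whose unusually heavy mutation correlates with anti-drug responses. Mouse origin alone does not preclude months of depletion.

Begin instead with intact mouse variable domains on rhesus constant regions, using IgG1-LS tagged at the heavy-chain C terminus. The cassette needs a CMV enhancer/chicken beta-actin promoter, furin-P2A and three miR-142 target sites in its 3′ untranslated region. Select the best-expressing native or codon-optimized chains and verify binding. AAV9-seronegative animals whose allotypes all bind then receive 3 × 10^12 genome copies/kg of AAV9 at six intramuscular sites, without immunosuppression.

Tag staining separates true loss from receptor masking, and other receptor-bearing lineages also need monitoring. Anti-drug antibodies justify redesign when their rise accompanies collapsing serum antibody and returning cells. Because evidence remains sparse, each new antibody deserves a durability pilot, especially for abundant targets or uninfected animals.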